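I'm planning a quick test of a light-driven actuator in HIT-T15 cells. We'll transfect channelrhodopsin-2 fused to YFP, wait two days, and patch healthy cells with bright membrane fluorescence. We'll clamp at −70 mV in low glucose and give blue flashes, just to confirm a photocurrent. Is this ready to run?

Spontaneous firing is the usual nuisance in β-cells, but your voltage clamp prevents it.

Picking bright cells made me pause, because a tool that borrows a partner from its host can outstrip the supply. Light-activated STIM1 fragments, which open the cell's Orai channels, give smaller calcium responses in bright HIT-T15 cells than in dim ones, despite working almost uniformly in HEK293T. Imbalance is probably responsible, since co-expressing matching Orai largely removes the trend.

That problem requires a separate activator and channel, however. Channelrhodopsin is both the light sensor and the pore, so each working copy in the membrane brings its own conductance. There is no partner channel to run short of, and none to add. Go ahead and patch the healthy, bright cells as planned.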